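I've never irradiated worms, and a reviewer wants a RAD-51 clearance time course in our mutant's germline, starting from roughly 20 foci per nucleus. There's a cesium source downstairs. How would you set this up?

I'd run a small dose pilot first, expecting to end up around 20 to 30 Gy. Wild-type mid-pachytene nuclei start with about five foci and gain roughly 0.7 per Gy by one hour, so calculating from predicted DNA breaks would leave you well short. That yield varies between labs and may differ in your mutant, so go by your own counts. Pick wild-type and mutant L4s, age them 20 to 24 hours at 20°C, and give 0, 10, 20, 30 and 40 Gy on ordinary seeded plates. Fix at one and two hours, and choose the condition nearest 20 foci in the stage you'll follow. Contact the facility now about training, the current dose rate and plate placement.

For the experiment, irradiate both genotypes together, with one plate per time point, and dissect 15 to 20 worms at 1, 2, 4, 8 and 24 hours. Add 48 hours if foci persist. Include unirradiated controls throughout, since your mutant's baseline may differ.

Fix in 1% paraformaldehyde for five minutes, freeze-crack, transfer to cold methanol and stain the genotypes side by side. Count blind through whole-nucleus stacks from at least five gonads per condition, in three independent runs. Report both raw counts and the fraction of induced foci remaining.

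The main trap is that nuclei move roughly one row per hour, so the same zone holds different cells later on. Score by zone along the gonad and follow your starting cohort proximally. If endogenous breaks obscure the result, use a spo-11 background; if apoptosis could be removing damaged nuclei, use ced-3.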